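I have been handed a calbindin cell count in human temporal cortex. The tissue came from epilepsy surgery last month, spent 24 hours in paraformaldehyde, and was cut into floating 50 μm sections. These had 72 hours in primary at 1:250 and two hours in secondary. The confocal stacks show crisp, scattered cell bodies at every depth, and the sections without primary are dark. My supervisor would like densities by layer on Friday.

A hasty count would come out too low if the antibody had reached only the faces of the sections, because I would be dividing by volume that was never labeled. That is a concern in brain kept in fixative for years, where a single 72-hour incubation may leave the center blank. With such material I would reduce autofluorescence under ultraviolet light for 18–24 hours, then stain with one or two additional 72-hour rounds of fresh primary at the usual dilution.

This specimen, though, was fixed for one day. It has not undergone years of cross-linking, and the cells in the middle of the stacks are crisp. The dark controls also tell me that background is not hiding them. Further incubations would cost days with nothing to correct.

I will use the existing stacks. I will outline the layers, sample fields systematically from a random start, and count with an optical disector and the usual guard zones. Dividing each count by its sampled volume gives Friday's densities.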